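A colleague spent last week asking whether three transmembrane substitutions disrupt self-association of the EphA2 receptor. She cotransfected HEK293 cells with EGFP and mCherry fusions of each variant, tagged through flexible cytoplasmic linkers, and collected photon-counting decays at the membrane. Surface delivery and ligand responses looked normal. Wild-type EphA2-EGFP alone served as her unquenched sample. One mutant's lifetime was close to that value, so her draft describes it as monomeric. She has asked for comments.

Repeat the experiment with a separate donor-only reference for each variant before calling anything monomeric. A substitution far from EGFP can come with a baseline shift of a few tenths of a nanosecond, enough to cancel the whole FRET effect, even in a receptor that traffics and signals properly. Her mutant might be unquenched, or it might be quenched from a longer starting lifetime. Why and how often baselines move is not known, and her present samples cannot separate these explanations.

First, she should run eight transfections each session, with all four variants as donor alone and as donor plus matching acceptor. A non-interacting membrane control is also needed.

Second, she should compare the donor-only membrane lifetimes at fixed settings. Any difference beyond replicate scatter calls for construct verification and an emission spectrum. If emission has moved, she must revisit crosstalk, detection corrections and the Förster radius.

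Third, she should obtain E(v) = 1 − τDA(v)/τD(v), taking both amplitude-weighted lifetimes from variant v. Negative values would suggest a mismatched reference.

Fourth, she should titrate donor to acceptor from 1:1 to 1:40 at low surface density, measuring actual expression and comparing with the crowding control.

Fifth, to examine assembly size, she should pool membrane photons, since per-cell averages will not suffice. Dividing each variant's normalized decay with acceptor by its own donor-only decay gives ε(t). She should fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), allowing for the instrument response and adding components only when residuals demand them. Each xᵢ is a donor fraction transferring at rate kᵢ, and the plateau represents donors without detectable FRET.

Sixth, she should plot Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction. A roughly flat efficiency with a growing active fraction fits dimers, whereas a rise suggests larger oligomers once crowding is excluded.

Finally, she should seek confirmation by co-immunoprecipitation and present any exact stoichiometry as model-dependent.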